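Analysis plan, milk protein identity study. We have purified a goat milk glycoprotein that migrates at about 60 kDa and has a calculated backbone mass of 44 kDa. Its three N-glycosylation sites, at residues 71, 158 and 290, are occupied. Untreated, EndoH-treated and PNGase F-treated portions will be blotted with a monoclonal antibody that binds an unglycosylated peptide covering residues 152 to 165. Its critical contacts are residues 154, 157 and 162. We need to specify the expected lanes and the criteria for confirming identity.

Occupied asparagine 158 lies between the antibody's contacts, so we will plan for a faint or blank PNGase F lane. Sugar removal might seem to promise a sharp, strong band, but this enzyme also converts the glycosylated asparagine to negatively charged aspartate. Binding to an unglycosylated peptide does not show tolerance of that change, and a new charge can disturb neighboring contacts even though 158 is not itself listed as critical.

1. We will draw the predicted untreated band at 60 kDa. The PNGase F lane will show a dashed outline at 44 kDa, labelled "protein present but possibly undetected."

2. We will predict the EndoH lane separately. This enzyme leaves the asparagine intact with one sugar attached, so detection may persist. Mostly complex glycans will give little shift, while a mixture containing high-mannose glycans may smear toward 44 kDa.

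3. We will load equal portions of each digest for the monoclonal blot, a total-protein stain and a duplicate blot probed for an epitope far from all three sites. An enzyme-only lane will identify PNGase F near 35 kDa.

4. We will judge digestion and recovery from the stain and duplicate blot. If both show the 44 kDa product, a blank monoclonal lane will be scored as lost recognition. If both blots are blank, we will check transfer. If the stained band is also missing, we will suspect protein loss.

5. We will accept identity when the monoclonal recognizes untreated material and the control antibody follows it to backbone size. Monoclonal intensity after digestion will not be used to estimate amount without validation.

Evidence for this kind of signal loss is narrow, and the charge explanation remains untested. If the cause affects our conclusions, we will compare binding to synthetic epitope peptides carrying asparagine or aspartate at position 158.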